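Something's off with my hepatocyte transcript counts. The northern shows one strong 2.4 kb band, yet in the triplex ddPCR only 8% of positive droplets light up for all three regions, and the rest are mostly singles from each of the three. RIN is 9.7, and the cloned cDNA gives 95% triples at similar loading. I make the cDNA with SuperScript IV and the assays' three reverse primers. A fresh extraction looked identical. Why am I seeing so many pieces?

Your three reverse primers are most likely creating the pieces. Each starts its own cDNA, so one intact transcript yields separate molecules that enter different droplets. The northern and cloned control suggest the RNA and triplex are fine.

Repeat the RT with only the 3′-most reverse primer (2 pmol per 20 µL), extending at 50 to 55°C for 20 to 30 minutes. Anchored oligo(dT) is a second choice. Run the old priming and a no-RT control alongside, keeping positives below about 10% to limit chance overlap. Triples should rise sharply.

If 3′-only droplets then dominate, suspect incomplete extension and try less RNA and a longer incubation. Failing that, one-step RT-ddPCR partitions the RNA before copying it, though it too can miss regions. Results vary between labs, so check either workflow on an in vitro transcript of known integrity.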